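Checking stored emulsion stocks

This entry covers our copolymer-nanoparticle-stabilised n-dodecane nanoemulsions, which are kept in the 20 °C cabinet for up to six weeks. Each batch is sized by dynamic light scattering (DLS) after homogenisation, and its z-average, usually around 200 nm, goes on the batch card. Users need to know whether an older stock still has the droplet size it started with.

Compare whole size distributions by analytical centrifugation before calling a stock unchanged. A matching z-average is insufficient, because it can conceal weeks of coarsening.

1. Run replicates when fresh and every week, starting at 1% v/v in 2 mm cells and stepping from 500 to 4000 rpm. Spinning separates the sizes that DLS measures together.

2. Calculate d = √[18ηv/(Δρa)] from aqueous viscosity η, creaming velocity v, density difference Δρ and centrifugal acceleration a. The oil's density, 0.75 g/cm³, ignores the shell but serves for relative changes.

3. Overlay the volume-weighted cumulative curves, and record the mean, standard deviation and any coarse tail or extra population. Check width most carefully, because it may reveal ageing first.

4. Compare each change with replicate scatter, so that noise is not mistaken for growth.

5. Check DLS polydispersity and inspect a drop by microscopy, since a clear rise or new large droplets corroborate ageing.

6. Store a squalane control alongside. This far less soluble oil should change little if Ostwald ripening is responsible.

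If only z-averages are available, write "extent of coarsening undetermined" on the card.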